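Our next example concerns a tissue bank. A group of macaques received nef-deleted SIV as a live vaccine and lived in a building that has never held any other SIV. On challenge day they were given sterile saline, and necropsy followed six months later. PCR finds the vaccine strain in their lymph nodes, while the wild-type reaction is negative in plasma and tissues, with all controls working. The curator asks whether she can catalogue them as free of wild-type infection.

Some of you will hesitate over a negative PCR obtained so late, so let us recall when that hesitation is justified. An animal exposed to wild-type virus can become infected and then push the virus below detection. Months afterwards, its PCR looks just like that of an animal that resisted infection. In that setting we would look for the protein the vaccine lacks, testing lymph node T cells against Nef peptides unique to the challenge strain and staining spleen for wild-type Nef. Animals with only those traces would get a category of their own.

Now look at what these monkeys received on challenge day. It was saline, and their building offered no other source of wild-type virus. There was no challenge infection for them to suppress, and so there is no hidden history for extra assays to uncover.

The ordinary reading is correct. The curator should match the sample identities to the inoculation records, as she would for any deposit, and enter the animals as vaccinated, mock-challenged and negative for wild-type SIV. She can leave their cells in the freezer.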